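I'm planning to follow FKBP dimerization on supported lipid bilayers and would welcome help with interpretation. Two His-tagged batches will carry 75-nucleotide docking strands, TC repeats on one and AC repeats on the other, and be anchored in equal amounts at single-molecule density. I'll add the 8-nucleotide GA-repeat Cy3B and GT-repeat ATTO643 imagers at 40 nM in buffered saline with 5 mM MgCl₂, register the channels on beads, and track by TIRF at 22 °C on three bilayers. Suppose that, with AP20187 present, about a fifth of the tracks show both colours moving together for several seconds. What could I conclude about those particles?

Chance overlap is the first competitor to real association. At roughly 0.1 molecules per µm², about 1% would have an opposite-colour neighbour within 200 nm. With diffusion near 1 µm²/s, such neighbours separate in around 10 ms, hundreds of times faster than the observed shared motion.

The DNA could mislead if it linked proteins or bound the wrong imager. However, TC and AC repeats are not complementary, and each mismatched imager would mispair at every second base, so neither route should give seconds of signal.

Labelling could also lapse. At 40 nM and roughly 10⁶ to 10⁷ M⁻¹s⁻¹, each site gains an imager at 0.04 to 0.4 per second. With up to nine sites and dwell times of around a second or longer, strands should often carry several, replenished from a vast solution excess. Dark intervals would undercount pairs without creating them.

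Those particles are therefore physically associated FKBP molecules, most plausibly AP20187-bridged dimers containing one protein from each batch, with a ligand-free bilayer establishing drug dependence. Random pairing makes half of all dimers single-coloured, so a fifth, counting each pair once, implies roughly 40% of particles are dimers, or more if detection is incomplete.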